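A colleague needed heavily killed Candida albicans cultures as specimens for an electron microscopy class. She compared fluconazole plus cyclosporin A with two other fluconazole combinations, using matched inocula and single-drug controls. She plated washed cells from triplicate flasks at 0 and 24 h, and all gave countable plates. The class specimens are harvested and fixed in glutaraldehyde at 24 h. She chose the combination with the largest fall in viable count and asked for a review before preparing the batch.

Her choice is sound. A one-day ranking becomes misleading when it is used to predict lasting killing, because cells that survive a fluconazole combination can resume growth over the following days. For that purpose, partners should be compared on viable counts at 72 h.

Her cells go into fixative at 24 h. Survivors have no later period in which to recover, and she measured viability at exactly the moment that the specimens will represent. A third-day count would describe a culture the class will never use.

She should keep her calculation, log₁₀(CFU at 0 h) − log₁₀(CFU at 24 h), averaged across the three flasks for each treatment. Washing has limited drug carryover onto the agar, and the countable plates mean that the detection limit does not obscure the order. If the best two differ by no more than the flasks vary, she can use whichever is more convenient.

She can prepare the batch as planned, labelling it with the drugs, their concentrations and the log reduction at harvest.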